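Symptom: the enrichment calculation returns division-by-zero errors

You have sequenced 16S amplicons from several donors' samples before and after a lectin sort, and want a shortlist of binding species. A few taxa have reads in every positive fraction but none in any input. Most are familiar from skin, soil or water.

These zeros can occur when the sorter gathers binding cells too scarce to detect beforehand, whether residents or intruders. Deleting the rows can lose binders, while pseudocounts produce arbitrary scores. Move them to an unscored list instead. Demote taxa similarly abundant in reagent blanks, sheath fluid or cell-number-matched negative fractions, but never for habitat alone. Stain pure cultures of the remaining candidates, accepting binding only if a competing sugar reduces it, as must 10 mM EGTA for calcium-dependent lectins. Investigate where confirmed binders came from as a separate question.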